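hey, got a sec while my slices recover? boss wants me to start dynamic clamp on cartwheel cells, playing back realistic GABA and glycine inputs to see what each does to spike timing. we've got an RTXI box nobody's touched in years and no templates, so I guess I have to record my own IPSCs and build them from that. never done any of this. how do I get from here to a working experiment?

Start by getting RTXI working on a model cell, since the old box is the likeliest holdup. Back it up before updating anything, check the input and output gains, and aim for 20 kHz. Adding a 2 nS leak to a 500 MΩ model should halve its voltage response.

From there, I'd go in this order:

- Record IPSCs near 34°C with a CsCl internal, NBQX and APV. Isolate glycine with 10 µM gabazine and GABA with 0.5 µM strychnine, in five to ten cells each, at several voltages spanning reversal.
- Fit each average with a difference of exponentials, and scale it to the slope of that cell's peak current-voltage curve to get conductance. GABA and glycine reversals can differ from each other and from the calculated chloride potential, so an assumed driving force could mis-scale your templates. This varies between preparations, so check where yours cross zero. Published cartwheel kinetics will do meanwhile.
- Have RTXI inject g(t) × (Erev − V), correcting for the junction potential and setting a current limit.
- Switch to potassium gluconate, block real synaptic inputs and balance the bridge carefully, because voltage errors feed back into the current.
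- Drive steady firing and interleave GABA, glycine and blank trials, about thirty each, measuring spike delay and jitter.

Compare the templates at matched peak and matched area to separate kinetics from strength. Try several reversal potentials for each too, since glycine can excite or inhibit cartwheel cells, and score simple and complex spikes separately. Today's slices could give you your first templates.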